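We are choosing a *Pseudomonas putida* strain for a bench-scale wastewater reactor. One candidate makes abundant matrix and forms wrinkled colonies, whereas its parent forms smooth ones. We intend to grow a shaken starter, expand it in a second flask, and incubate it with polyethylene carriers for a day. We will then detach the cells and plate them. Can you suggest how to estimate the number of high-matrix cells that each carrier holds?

Measure what proportion of the cells still form wrinkled colonies, both when you add the carriers and when you harvest them. Excess matrix is costly, so variants that make less may spread during shaking. They can also settle on a carrier, which means that attachment alone does not identify a high-matrix cell.

1. Begin three or more starters from individual wrinkled colonies. Omit the expansion flask if possible, since it gives variants more generations to spread.
2. Disperse each starter, checking for remaining clumps and loss of viability, and plate a sample at inoculation.
3. Disperse and plate the carrier harvests. Score both colony types beside parent colonies of matching age.
4. Calculate wrinkled colony-forming units per carrier as wrinkled colonies × dilution factor × recovery volume / plated volume. Report the total too, with smooth / (smooth + wrinkled) at both stages.

In wrinkly *P. fluorescens*, a smooth share of around a third is plausible within two days. That estimate is weakly established and may not transfer to your species, so let your paired platings guide the choice of strain.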